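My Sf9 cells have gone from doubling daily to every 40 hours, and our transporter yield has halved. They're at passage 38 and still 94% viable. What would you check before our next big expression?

I'd thaw a low-passage vial now and hold the big expression for it. Sf9 cultures can slow and lose productivity beyond about passage 30 while staying viable, so age is my best bet. Allow two to three weeks for recovery, and look for doubling in 24 to 30 hours with viability above 95%.

Next I'd suspect medium or culture conditions, especially if the slowdown was sudden. Try another medium lot, confirm 27 °C with a separate thermometer, and shake at about 120 to 140 rpm in vented flasks no more than a third full. Keep cells between 0.5 and 4 million per ml. Running old and fresh cells in both lots will separate a cell problem from a medium problem.

Also check uninfected cells for swelling, which suggests stray baculovirus, and test for mycoplasma. If either infection is confirmed, discard the culture and its opened medium.

Before scaling up, infect 50 ml cultures at 2 million per ml with three virus doses, and compare yields at 48 and 72 hours. If fresh cells grow well but still express poorly, remake the virus from bacmid, since stocks lose titre in storage and can lose inserts with passage. Bank plenty of vials while the new culture is young.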